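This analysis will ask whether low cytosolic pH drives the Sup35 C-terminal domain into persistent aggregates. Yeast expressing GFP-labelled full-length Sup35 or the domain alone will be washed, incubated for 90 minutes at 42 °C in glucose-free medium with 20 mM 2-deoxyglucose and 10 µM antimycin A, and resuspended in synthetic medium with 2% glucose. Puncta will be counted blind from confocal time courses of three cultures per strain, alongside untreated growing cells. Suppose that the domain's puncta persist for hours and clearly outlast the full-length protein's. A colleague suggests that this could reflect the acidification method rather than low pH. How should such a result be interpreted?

If you blamed low pH and turned out to be wrong, the step I'd return to is the 90 minutes at 42 °C. Your untreated cells would look clean and your full-length protein would recover, yet neither comparison separates acidification from heat, because every treated culture gets both.

That is a substantial risk. For yeast, 42 °C is a strong heat shock that aggregates many proteins, including translation factors. The C-terminal domain is a folded GTPase, so thermal unfolding is a credible route to persistent aggregates. Energy depletion adds to this by limiting ATP-dependent Hsp70 and Hsp104 activity and the synthesis of new chaperones. Damage can accumulate throughout treatment and take hours to clear once glucose returns. If the NM region protects against that damage, you would see exactly your proposed difference without low pH being the cause.

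The acidification itself is also assumed. Without ATP, cytosolic pH drifts towards that of the medium, so it will probably fall in ordinary acidic yeast medium but may barely fall in a neutral one. That is easy to check and secondary to the temperature problem.

Your colleague is therefore right. The result would show that the isolated domain recovers more slowly than full-length Sup35 from combined heat and energy depletion, consistent with protection by NM. It would not show that low pH drives persistence, although pH may contribute. Repeat the depletion at 30 °C and 42 °C, each with cytosolic pH held near 6 or 7.5 using buffered medium and a protonophore such as 2,4-dinitrophenol, and verify it with pHluorin. Persistence at 30 °C only under acidic conditions would support your hypothesis. Persistence at 42 °C regardless of pH would implicate heat, while persistence only in hot, acidic cells would mean that both are needed.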